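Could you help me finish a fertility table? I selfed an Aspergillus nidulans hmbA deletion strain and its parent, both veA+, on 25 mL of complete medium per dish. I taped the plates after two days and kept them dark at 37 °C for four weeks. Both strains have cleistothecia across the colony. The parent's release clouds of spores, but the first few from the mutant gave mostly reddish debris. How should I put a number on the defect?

A rushed count would take that reddish debris for ascospores and overstate fertility. Defective cleistothecia contain granular material of similar color, so identify spores under the microscope.

Taping can itself exaggerate a defect when the deleted gene is hmbB. Those strains need deep, unsealed plates, with 40–45 mL per 9 cm dish, to form a few normal-sized bodies at the colony edge. Your deletion is in hmbA. Such strains need sealing for normally distributed cleistothecia and remain nearly barren, so your taped plates are appropriate and you can score them now.

Clean at least ten cleistothecia per strain, measure their diameters, and crush each separately in a known volume. Count with a hemocytometer and multiply concentration by volume, recording empty bodies as zeros. If you recover enough spores, plate a known number and calculate percentage viability as 100 × colonies / ascospores plated.

The parent should give about 100,000 to a million spores per body, roughly 30% viable. If it does, report the mutant's defect along with agar volume, closure, age and sampling position.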